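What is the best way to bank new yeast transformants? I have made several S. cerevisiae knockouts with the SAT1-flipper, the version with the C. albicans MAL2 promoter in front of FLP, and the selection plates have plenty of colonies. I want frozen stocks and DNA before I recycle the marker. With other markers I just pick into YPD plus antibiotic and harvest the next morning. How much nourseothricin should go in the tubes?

Use plates for this job. With that cassette integrated, S. cerevisiae grows on selective agar but poorly in nourseothricin broth, so good knockouts can look like false positives. The likely, though untested, reason is that leaky FLP expression keeps generating sensitive cells. Dropping the drug could let those cells build up in your stocks.

1. Streak the candidates and their parent on YPD agar with 10 or 75 µg/mL nourseothricin. Use a level at which only the transformants thrive, and don't assume the usual natMX dose of 100 µg/mL will suit.
2. Allow two to three days at 28–30 °C.
3. Spread one colony of each over a 2 × 2 cm square of fresh selective agar, and give it another day or two.
4. Scrape some cells into 15% glycerol for −80 °C storage and some into water for DNA.
5. Test both junctions by PCR. Mixtures also pass that test, so use flanking primers to look for the shorter excision band.

Revive the stocks on selective plates too. The evidence is qualitative and from W303, so try a spare broth tube if you want to check your own background.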